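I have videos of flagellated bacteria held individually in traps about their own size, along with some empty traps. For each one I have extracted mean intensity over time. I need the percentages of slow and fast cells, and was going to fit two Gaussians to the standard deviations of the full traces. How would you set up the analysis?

Begin within each trace, because confined swimmers can switch between strong and weak motion, and your fit would count temporarily quiet ones as slow.

Compute SD(window)/SD(empty trap) over sliding five-second windows. If the pooled ratios form two peaks, fit your Gaussians there and put the threshold at their weighted intersection. Find each cell's fraction of windows below it, q. Report cells as persistently slow (q near one), persistently fast (near zero) or switching, alongside the recording length. The first group gives your slow percentage, while average q measures time spent slow.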